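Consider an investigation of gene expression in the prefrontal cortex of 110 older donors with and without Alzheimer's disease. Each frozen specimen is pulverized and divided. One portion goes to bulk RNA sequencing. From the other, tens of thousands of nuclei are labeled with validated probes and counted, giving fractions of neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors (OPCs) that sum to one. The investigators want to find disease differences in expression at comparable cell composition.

Most analysts would begin by adjusting for the whole measured composition, OPCs included, and here that is correct.

OPCs become a concern when their abundance is inferred from bulk expression of published markers. BRETIGEA's OPC markers correlate only weakly in aged cortex, so the resulting score changes with the genes selected and is usually omitted. These fractions, however, were obtained by counting nuclei from the same powder. They do not depend on marker genes rising and falling together across bulk samples, so that reason for exclusion does not apply.

Proceed with an ordinary regression. Because the six fractions sum to one, including them all with an intercept makes the design redundant. Choose one as the reference, such as neurons, and fit normalized expression that has not been corrected for covariates:

`~ diagnosis + batch + RIN + age + sex + astrocyte + microglia + oligodendrocyte + endothelial + OPC`

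Here RIN is the RNA integrity number. Test the diagnosis coefficient and control the false discovery rate. The coefficient describes a difference at equal measured composition, without identifying the cell type responsible.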